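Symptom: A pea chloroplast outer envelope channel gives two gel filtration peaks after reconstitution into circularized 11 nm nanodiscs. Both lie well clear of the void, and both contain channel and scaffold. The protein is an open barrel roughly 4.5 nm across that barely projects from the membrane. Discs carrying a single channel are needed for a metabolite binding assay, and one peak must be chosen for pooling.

The customary choice is the later peak, but that assumes a second channel enlarges the particle. Inside a belt of fixed length, it pushes out lipid instead. Two of these barrels span the whole 9 nm bilayer, so paired channels may emerge last, even where single channels in a smaller scaffold would run. Treat the earlier peak as your likely single-channel material and store both pools separately. This order is not established for most proteins, so count channels in each pool by cryo-EM, and compare with twice the channel-to-scaffold molar ratio from calibrated densitometry.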